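What do consistent controls actually prove? I've been reading that the dye MitoTracker Red can lengthen the apparent outlines of plant mitochondria, perhaps through membrane voltage or nonspecific binding. Every stained seedling shares the distortion, so their agreement says nothing about natural shape.

Likewise, a fission yeast mutant carrying the actin label Lifeact can look healthier than it otherwise would, probably because the label alters actin behaviour. Even cells given no supplement start partly rescued. Both baselines belong to labelled organisms only.

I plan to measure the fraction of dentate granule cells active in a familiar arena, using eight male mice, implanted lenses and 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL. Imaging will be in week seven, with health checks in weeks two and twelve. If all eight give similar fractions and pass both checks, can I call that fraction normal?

Again I'd have one label in every subject, touching the process I measure, and a shared disturbance survives replication. GCaMP6s is my dye, and the active fraction is my shape. Since this sensor increases excitability, I could overestimate normal activity in all eight mice alike.

My health checks would also straddle the danger. Abundant virally delivered slow indicators in granule cells can cause generalized seizures around weeks six to eight, which then largely fade. GCaMP6f almost never does, so I'll accept its lower sensitivity. I'll pilot dilutions for twelve weeks with lenses in place, record 24–48 hours of video-EEG weekly alongside GFP controls, and use the lowest dose that gives usable signals.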